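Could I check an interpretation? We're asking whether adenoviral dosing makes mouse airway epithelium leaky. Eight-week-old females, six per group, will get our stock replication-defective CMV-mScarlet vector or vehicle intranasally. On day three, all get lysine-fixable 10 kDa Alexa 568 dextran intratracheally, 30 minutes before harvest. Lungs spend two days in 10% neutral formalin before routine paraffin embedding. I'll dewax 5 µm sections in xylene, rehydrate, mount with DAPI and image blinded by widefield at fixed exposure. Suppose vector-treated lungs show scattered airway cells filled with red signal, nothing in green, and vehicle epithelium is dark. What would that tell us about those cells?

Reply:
The tempting reading is that those cells admitted dextran, so consider what else could be red by the time you image. Formalin and inflammation both increase lung autofluorescence, but that emission is usually broad and should appear in green too. Your empty green channel argues against it. Tracer washout is also an unlikely explanation for the difference, since lysine-fixable dextran is crosslinked in place and both groups are processed alike.

The pattern deserves more thought. Loosened junctions let dextran pass between cells, giving lateral outlines or signal beneath the epithelium, while endocytosis gives puncta. A filled cell would suggest a breached plasma membrane, which is possible after adenoviral dosing. However, scattered, filled cells are also exactly what transduction produces. By day three, CMV-driven mScarlet will have accumulated in their cytoplasm, and ordinary widefield filters cannot separate it from Alexa 568. Your vehicle animals lack the reporter, so they would be dark under either explanation.

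Everything therefore rests on whether processing extinguishes mScarlet. Two days in formalin, followed by alcohols, hot wax and xylene, often weakens fluorescent proteins severely, but results are mixed across labs, and you cannot assume the loss is complete. The chromophore is covalently formed inside a sturdy barrel, fixation retains the protein, and some fluorescence suppressed by dehydration can return in water. Even a small surviving fraction of a strongly expressed reporter could stand out against dark epithelium. Blinding and fixed exposure would record that signal just as faithfully as dextran.

I would read your result as showing cells that may simply be transduced, with no conclusion yet about their permeability. I am sure the design cannot separate the two, although how much mScarlet survives your processing is uncertain. Add a few vector-dosed mice that receive no dextran, and process and image them identically. If their airways show the same red cells, the reporter is sufficient to explain your observation. If they stay dark, you have good grounds for saying that dextran entered those cells.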